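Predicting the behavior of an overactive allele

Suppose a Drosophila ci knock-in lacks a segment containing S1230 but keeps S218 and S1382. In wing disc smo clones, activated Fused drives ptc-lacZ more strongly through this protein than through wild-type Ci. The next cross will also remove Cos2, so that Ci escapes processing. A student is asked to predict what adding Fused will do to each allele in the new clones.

Predict a rise for wild type, roughly twofold, but no change or a fall for the deletion. Its hyperactivity is a poor guide, because a deletion can relieve inhibition while also removing activating sites. Without Cos2, Fused generally fails to stimulate Ci missing a site cluster, whichever sites remain, and often inhibits it.

List the sites lost, then measure both alleles with and without Fused, both with and without Cos2. Normalize to the wild-type border and test each difference two-sided. Evidence for this reversal is limited, so confirm the attribution with point mutants.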